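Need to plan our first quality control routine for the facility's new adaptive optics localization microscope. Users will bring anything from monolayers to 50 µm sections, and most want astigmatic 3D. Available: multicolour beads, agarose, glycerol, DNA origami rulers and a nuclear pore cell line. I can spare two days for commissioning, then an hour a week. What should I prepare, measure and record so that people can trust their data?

I'd build the routine around beads for the optics and nuclear pores for overall performance. Beforehand, prepare sparse coverslip beads, fixed pore cells labelled with Alexa Fluor 647, and beads in 1% agarose at least 50 µm thick, made with both buffer and glycerol mixtures to vary the index mismatch.

On day one, record camera gain, offset and noise, laser power at the sample, and warm-up drift. Optimize and save the mirror's system correction, then measure astigmatic calibrations in 20 nm steps, colour registration across the field and 30 minutes of drift.

On day two, measure precision and z error against known stage steps at 0, 10, 25 and 50 µm, with correction on and off, allowing for focal shift. Record the slope of wx − wy against z too. With an oil objective, higher-order spherical aberration left after correction flattens it at depth, even in glycerol, so one astigmatism preset won't suit everyone. Simulate the PSF beforehand to tabulate the amplitude that preserves the coverslip curve for each depth and medium, then verify it on these beads. Check scale with origami, then image pores. If the tag is Nup96, expect rings about 107 nm across and 50 nm apart axially.

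Each week, spend 20 minutes on power, bead shape and registration, 10 on one fixed depth, and 30 on pores and drift. Chart the results, saving raw data, mirror settings, temperature and buffer age. Reasonable starting limits are a 10% power change, 5% z scale error, and registration errors of 15 nm laterally and 30 nm axially. Tighten these as your baseline builds.

Publish the depth range you have validated, with its astigmatism settings. Agarose scatters far less than tissue, so ask section users to include fiducials and a known structure.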